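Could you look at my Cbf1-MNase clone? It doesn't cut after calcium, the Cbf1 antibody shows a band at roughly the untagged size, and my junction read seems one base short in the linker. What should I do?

Your clone most likely has a frameshift in the linker, and I'd replace it. With a C-terminal tag, losing one base there leaves Cbf1 intact but puts MNase out of frame, usually with a stop soon afterward. That explains both the nearly untagged size and the lack of cutting. The real fusion should run roughly 20 kDa higher, depending on the linker.

First look at the chromatogram, since base callers can miscount runs of identical bases, especially near the ends of a read. Amplify the junction from genomic DNA and sequence both strands, with primers 100 to 200 bases away. Check your tagging primer against the plasmid sequence at the same time, because the source of the error decides the fix.

If the design is right, this is probably an oligo synthesis error, which is common in long primers and affects only some molecules. Sequence four to six other transformants and you may well have a good one already. If the base is missing from the primer you ordered, correct it and retag, preferably with a PAGE-purified oligo. The homology should end at the last sense codon, omit the stop and continue in the vector's frame. If the plasmid itself carries the deletion, repair it or use a verified stock.

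Should the junction turn out to be correct, look for a retained stop codon or a mutation further into the tag, and check by PCR for a remaining untagged copy. With all of those excluded, suspect clipping and repeat the blot on a rapid TCA extract.

For the replacement, sequence the entire tag and blot it beside the parent strain, since Cbf1 runs anomalously slowly and the shift is more informative than the ladder. Then permeabilize with digitonin, add 2 mM calcium at 30°C and sample at 0, 0.5, 2 and 10 minutes, looking for a calcium-dependent smear. Patch it on medium lacking methionine too. Cells without functional Cbf1 need methionine, so growth is a cheap check that the fusion still does its job.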